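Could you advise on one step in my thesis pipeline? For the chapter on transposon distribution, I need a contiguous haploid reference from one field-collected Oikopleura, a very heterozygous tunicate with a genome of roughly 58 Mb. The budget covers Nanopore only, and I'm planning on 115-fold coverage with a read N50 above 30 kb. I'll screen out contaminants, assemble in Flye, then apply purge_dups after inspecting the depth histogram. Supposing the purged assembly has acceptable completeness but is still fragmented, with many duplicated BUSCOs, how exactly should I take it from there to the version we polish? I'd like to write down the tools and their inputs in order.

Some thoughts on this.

What would a fragmented, duplicated assembly tell me here? Is coverage short? Hardly, since each haplotype gets about 57-fold. Are repeats the main obstacle? Reads above 30 kb should span most transposons. Contaminants are already screened. I suspect that Flye has assembled divergent alleles separately and broken contigs where they split and rejoin.

Would another purge fix that? It could lower duplication, but purge_dups only removes and trims sequence. It never makes the joins that the second haplotype prevented. Harsher cutoffs could also delete real repeats while BUSCO improves. Would scaffolding do? It would keep the broken ends and could leave gaps at the very insertions you want to map. So I would use the purge to choose reads, then assemble again.

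Can enough reads survive? Yes, even one haplotype's share is ample. But the unwanted alleles must first be labelled, and the duplicated BUSCOs suggest that some were missed. Those need moving before any filtering.

I am moderately confident in the following order. First, self-align the purged contigs with minimap2. Move the shorter copy of each pair to the haplotig file when it shows half depth and shared flanking genes. Second, concatenate the primary and haplotig files, and map all screened reads to that combined reference with minimap2. Third, use samtools and seqkit to remove reads whose best alignment falls confidently and mostly on a haplotig. Keep ambiguous and unmapped reads. Fourth, assemble the retained reads afresh in Flye. Fifth, map those reads back and run purge_dups with cutoffs from the new histogram. Repeat the filtering and assembly only while contiguity improves and BUSCO completeness holds.

I would take one precaution. Keep the haplotigs, because insertions unique to the discarded alleles belong in your transposon counts.

The version to polish is the purged reassembly, using Medaka with the retained reads.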